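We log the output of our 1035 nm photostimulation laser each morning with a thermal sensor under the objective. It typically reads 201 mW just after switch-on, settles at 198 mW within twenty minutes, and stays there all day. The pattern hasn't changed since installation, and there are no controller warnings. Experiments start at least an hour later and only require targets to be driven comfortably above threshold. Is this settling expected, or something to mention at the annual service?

This settling is expected. A drop from 201 to 198 mW is only 1.5%, and a small, repeatable change over the first twenty minutes is typical of a laser and its optics reaching thermal equilibrium. Your experiments start well after it ends, and a difference that size wouldn't matter for targets driven comfortably above threshold anyway.

There's no need to raise it at the service. Keep the log going, using the settled reading as your reference so that days are comparable. You'd only need to contact the engineer if that value began falling over weeks, warm-up took much longer, or power started fluctuating during the day.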